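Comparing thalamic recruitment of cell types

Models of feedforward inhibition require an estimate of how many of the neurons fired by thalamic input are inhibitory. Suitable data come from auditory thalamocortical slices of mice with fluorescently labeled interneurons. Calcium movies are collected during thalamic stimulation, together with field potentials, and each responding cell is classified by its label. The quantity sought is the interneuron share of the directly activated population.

This share depends on who gets counted. Network bursts (UP states) add indirect responders, yet currents too low to ignite them often fail to fire direct targets. Verify that tentative ordering with graded stimuli.

Calculate labeled responders divided by all responders in high-divalent saline (4 mM CaCl₂, 4.2 mM MgCl₂, omitting phosphate and sulfate). Use an intensity that dependably produces bursts in normal saline and none after the exchange, and require an unaltered early field potential. Because divalents raise spike threshold, report the share as specific to this condition.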